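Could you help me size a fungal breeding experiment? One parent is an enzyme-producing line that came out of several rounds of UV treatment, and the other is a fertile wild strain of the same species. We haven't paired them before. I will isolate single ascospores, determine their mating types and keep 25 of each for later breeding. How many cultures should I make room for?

Type about 100 unselected progeny first, and let their frequencies set the size of the experiment. Simply doubling your target assumes equal recovery, which can fail. In Trichoderma reesei, mutagenized RutC30 crossed with A2 yields only about a quarter MAT1-2. Your pair could lean either way or not at all, but its UV history is reason to check.

Pick every germinating ascospore from a few plates, including the slow ones, before any enzyme screening. Type these and both parents by PCR or against female-fertile testers of both types.

For the rarer type, calculate the fraction f among the n isolates and its 95% binomial interval, approximately f ± 1.96√[f(1 − f)/n]. If the interval excludes 50%, use f as your planning fraction p. Otherwise use the lower limit, because a pilot this size can miss a departure of about ten percentage points. The count can reveal a skew but won't explain it.

Then make room for N viable cultures, choosing N so that Np − 1.645√[Np(1 − p)] reaches 25.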